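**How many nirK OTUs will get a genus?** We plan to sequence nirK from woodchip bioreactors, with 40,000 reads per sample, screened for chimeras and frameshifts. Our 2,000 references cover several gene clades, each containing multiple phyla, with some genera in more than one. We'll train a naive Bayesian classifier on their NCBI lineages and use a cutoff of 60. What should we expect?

**Best answer.** Junk reads are the usual fear, but your screening covers that. I'd look at the labels, which follow a different history from the things being labelled. When near neighbours carry unrelated names, a voting classifier probably splits its support, so even a familiar item can go unnamed.

Your sequences group by gene clade, while your names follow the host. I'd therefore suspect that many OTUs will stop at Bacteria and look misleadingly novel. That happens with nrfA, but needs checking for nirK.

Place each reference copy in a clade on a protein tree, then put that clade before every rank: `CladeX_Bacteria;CladeX_Phylum;` and so on down to genus. Classify against identical references with and without prefixes, and compare the fractions assigned at each rank. If split votes are responsible, many stranded OTUs should gain a clade, though not necessarily a genus. Measure errors on held-out references, and report the clade with the deepest supported taxon.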